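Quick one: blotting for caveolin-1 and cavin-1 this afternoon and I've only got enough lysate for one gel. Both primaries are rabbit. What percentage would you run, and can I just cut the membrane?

Run a 12% gel, or a 4 to 20% gradient if you have one, and yes, cut the membrane at about 35 kDa. Caveolin-1 runs at 21 to 24 kDa and cavin-1 at roughly 50 to 60 kDa, higher than its predicted size. With the pieces incubated separately, two rabbit primaries are no problem.

Load about 10 to 20 µg per lane, with prestained ladder on both sides to guide a straight cut, and stop before the dye front runs off. Heat the samples thoroughly in reducing SDS buffer, since leftover caveolin oligomers would end up on the cavin piece. Transfer to 0.2 µm PVDF or nitrocellulose, for about an hour at 100 V in a cold wet tank with 20% methanol.

Stain with Ponceau and photograph the whole membrane before cutting. That can be your loading control, which helps because GAPDH sits on the cut and actin and tubulin are close to cavin-1. If you want an antibody control, make a second cut just below 100 kDa and probe the top for vinculin.

Label the strips in pencil, expose each separately, and keep them in TBS at 4 °C afterward in case you need to reprobe.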